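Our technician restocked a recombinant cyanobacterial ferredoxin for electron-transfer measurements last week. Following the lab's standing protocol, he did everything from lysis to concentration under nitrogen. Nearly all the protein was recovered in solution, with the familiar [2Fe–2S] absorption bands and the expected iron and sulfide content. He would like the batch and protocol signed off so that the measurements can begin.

**Review:** Both are approved. Working under nitrogen deserves reconsideration when it costs soluble protein. Tagged mouse ISCA1, unlike ISCA2, can drop out of solution anaerobically while air yields a functional, loaded carrier. Such losses would prompt side-by-side preparations, judged on spectra first because a retained cluster may have changed. We would stay anaerobic if the spectra differed, follow holoprotein recovery if they matched, and confirm cluster identity separately if air alone worked.

This ferredoxin was recovered in solution with its cluster, so proceed as usual. Since labs' experiences differ, check a thawed aliquot's clarity and spectrum before measuring.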